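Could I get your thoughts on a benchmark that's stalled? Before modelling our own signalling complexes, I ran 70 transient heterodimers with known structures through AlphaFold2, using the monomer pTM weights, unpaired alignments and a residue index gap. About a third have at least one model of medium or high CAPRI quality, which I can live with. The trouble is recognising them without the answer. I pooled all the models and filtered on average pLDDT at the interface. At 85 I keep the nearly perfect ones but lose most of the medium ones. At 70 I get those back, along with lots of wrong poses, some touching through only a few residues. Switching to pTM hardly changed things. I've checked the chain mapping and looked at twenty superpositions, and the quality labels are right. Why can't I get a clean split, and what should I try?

Try filtering on interface energy. Average pLDDT measures local confidence, so a few well-folded residues touching by accident can outscore a large, roughly correct interface. pTM barely helps because it is dominated by the individual folds. Wrong poses from monomer weights often barely touch, so they have little binding energy.

Run Rosetta FastRelax with backbone and side chains constrained to their starting coordinates and ramping off, so clashes don't dominate. Then calculate cross-interface energy with InterfaceAnalyzer and REF15. Start by keeping models at about −16 Rosetta units or lower, even with middling pLDDT. Energy doesn't win everywhere, so check it against your CAPRI labels and refit the cutoff.

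Compare it with pDockQ, which multiplies mean interface pLDDT by the logarithm of the contact count, then applies a sigmoid. Count interchain C-beta pairs within 8 Å, using C-alpha for glycine. The usual cutoffs are about 0.23 for acceptable models and 0.5 for confident ones, but recalibrate for medium quality and your smaller transient interfaces. Plotting pLDDT and energy against contact count, coloured by CAPRI class, will show whether size alone explains the overlap.

For large but wrong interfaces, add the predicted aligned error across contacting residues, or calculate ipTM from your saved error distributions. Agreement among the five models is another useful signal. Test ranking within each target separately from deciding whether to trust its best model, because pooling mixes those two questions. Validate cutoffs on held-out targets, keeping each target's models together.

Expect some overlap to remain, and keep an uncertain category. For those cases, rerun with AlphaFold-Multimer, paired plus unpaired alignments and several seeds, which should also raise your success rate, though energy's advantage may not carry over. Judge that comparison on structures released after its training cutoff, since it may have seen your complexes.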